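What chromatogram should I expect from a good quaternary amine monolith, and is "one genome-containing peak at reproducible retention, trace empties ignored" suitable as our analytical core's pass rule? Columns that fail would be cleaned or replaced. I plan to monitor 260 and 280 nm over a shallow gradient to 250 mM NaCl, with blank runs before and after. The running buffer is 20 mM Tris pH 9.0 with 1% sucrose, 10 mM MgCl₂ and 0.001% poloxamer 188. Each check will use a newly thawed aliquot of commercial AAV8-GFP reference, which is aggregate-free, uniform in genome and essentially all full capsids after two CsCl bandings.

A full AAV8 preparation should elute with a 260/280 ratio of roughly 1.3 to 1.4, with any empties usually a little earlier at about 0.6 to 0.7. But CsCl selects by density, while a quaternary amine column separates by surface charge. Capsids with identical genomes can still differ in deamidation, other modifications and capsid protein composition. At pH 9 on a shallow gradient, a good monolith may therefore show a main peak with shoulders, or several peaks with the full-capsid ratio.

Suppose you get one peak at the usual retention. The column could be healthy, but one that has lost resolution could merge those variants into a single peak with much the same centre. With almost no empties in the reference, you have no known neighbouring species whose separation would expose that loss. Clean blanks would argue against carryover but say nothing about resolving power.

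Suppose instead you get two or three genome-containing peaks. Aggregates, partial genomes and empties are unlikely given your reference, and fresh aliquots exclude repeated thawing. Poloxamer limits adsorption losses, and the blanks would reveal buffer peaks. A damaged monolith could split a peak through uneven flow, but an excellent one could do so by resolving real charge variants. Your rule therefore risks sending your best columns for cleaning or replacement while passing worn ones. How many peaks this lot will give cannot be predicted from its stated purity.

I would replace the one-peak rule with one based on resolution. Mix the reference with a fixed, readily measurable proportion of empty AAV8, and run replicates on a new column to set limits for empty-to-full resolution, retention and total recovered area, accepting reproducible full-capsid subpeaks as part of the normal profile. Pass columns that stay within those limits, whatever their peak count. Clean any that fall outside them, and replace a column only if the same mixture still fails afterwards.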